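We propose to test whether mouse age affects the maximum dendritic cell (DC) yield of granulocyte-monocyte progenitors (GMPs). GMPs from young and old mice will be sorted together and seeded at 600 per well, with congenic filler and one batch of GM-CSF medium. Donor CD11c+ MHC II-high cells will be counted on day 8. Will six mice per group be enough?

Review: Variation between cytokine lots would be the usual objection, but your single batch disposes of it.

Before discussing numbers, notice that a maximum is being inferred from one date, established for other cells. Such a reading confuses how soon with how much. Toxoplasma parasites with impaired mitochondrial DNA repair, for example, can survive atovaquone yet be scored as dead because they take nearly two weeks to form the visible patches expected in one. Your GMPs will probably also be read prematurely. Both yields are likely to be too low, and a small difference in pace could masquerade as an effect of age, however many mice you use.

The standard window suits monocyte-dendritic cell progenitors, whose DCs peak by about day 7. GMP-derived DCs, mostly CD32b-positive, peak after the second week. Please budget for 21 days, with half-medium changes every three to four days. Pilot both ages on days 7, 14, 17 and 21, continuing if either is still climbing, and calculate group size from the variation between mice in peak donor DC numbers.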